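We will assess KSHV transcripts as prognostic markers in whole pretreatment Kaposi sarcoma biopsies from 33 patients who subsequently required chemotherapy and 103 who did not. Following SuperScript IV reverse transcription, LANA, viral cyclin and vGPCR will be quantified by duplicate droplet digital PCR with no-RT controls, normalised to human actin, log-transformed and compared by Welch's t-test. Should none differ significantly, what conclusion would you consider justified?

The obvious reading is that pretreatment levels of these three transcripts, measured this way, show no clear association with a later need for chemotherapy. With 33 and 103 patients, the study has roughly 80% power to detect a difference of 0.55 to 0.6 standard deviations on the log scale. A marker that separated patients well would generally need a larger difference than that and would be unlikely to escape detection.

The feature that might undo this is the use of whole biopsies. Actin comes from epidermis, stroma and inflammatory cells as well as infected spindle cells, so each ratio reflects both the proportion of infected cells and their expression. Variable tumour content could therefore hide a difference in transcription per infected cell. That would matter if you were claiming that the virus behaves identically in the two groups. Your candidate marker, however, is the whole-biopsy measurement itself. Variation in tissue composition is part of its real performance, and a difference obscured by it would be equally obscured in clinical use.

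The straightforward conclusion therefore holds. This cohort provides no evidence that actin-normalised LANA, viral cyclin or vGPCR in whole pretreatment biopsies individually predicts the need for chemotherapy. Report each ratio of geometric means with its 95% confidence interval, which will show how large a difference can be excluded and which modest associations remain possible.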